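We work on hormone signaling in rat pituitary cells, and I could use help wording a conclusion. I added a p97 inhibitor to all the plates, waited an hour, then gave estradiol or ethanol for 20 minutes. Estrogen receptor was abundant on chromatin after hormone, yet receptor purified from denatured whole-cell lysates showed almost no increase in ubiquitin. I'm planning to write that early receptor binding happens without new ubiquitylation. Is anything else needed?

That sentence could credit the receptor with a behavior your drug created. Inhibiting p97 ahead of a stimulus can sharply reduce new ubiquitylation, probably because free ubiquitin becomes stuck in existing conjugates. This can outweigh trapping, leaving abundant chromatin-bound protein with little modification. Switching to MG132 carries the same risk.

First repeat without inhibitor, sampling at perhaps 5, 15, 30 and 60 minutes. Keep the denaturing lysis and include nuclease digestion. At the best time, compare drug vehicle, your pretreatment, and inhibitor given together with estradiol, each with an ethanol control. Simultaneous addition is unproven, so adopt it only if it outperforms vehicle.

For each lane, calculate ubiquitin over recovered receptor, then divide by the value for cells given only solvents. Probe free ubiquitin and another rapidly induced substrate if one is available.

Suppression is known from UV-responsive proteins in human cells, and other groups' findings vary, so this comparison must decide for your system. If estradiol raises the ratio without pretreatment, withdraw the sentence.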